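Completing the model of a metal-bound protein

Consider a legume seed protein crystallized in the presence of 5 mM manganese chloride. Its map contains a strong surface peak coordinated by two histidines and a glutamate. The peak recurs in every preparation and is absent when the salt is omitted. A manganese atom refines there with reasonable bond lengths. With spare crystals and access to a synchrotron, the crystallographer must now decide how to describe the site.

These observations leave the element undecided. Zinc from labware, reagents or the protein generally binds such ligands more tightly than manganese, and it can predominate even where filling requires the added salt. Testing the manganese edge alone is insufficient, since an equal mixture still gives about a threefold jump. The site must also be measured across the zinc edge.

First list the candidates with an emission spectrum excited near 12 keV. Scan their edges, always including zinc. Collect low-dose anomalous data from one crystal at 6.50 and 6.60 keV for manganese and 9.60 and 9.70 keV for zinc, and bracket any other candidate likewise.

Calculate maps with common phases and resolution. Normalize each as A = f″(S) × site peak / mean sulfur peak, where f″(S) is 0.8 for the manganese pair and 0.4 for the zinc pair. Each metal's occupancy is roughly the rise in A across its edge divided by 3.4.

Two jumps indicate a mixed site. A single-metal assignment remains provisional until adequate data show no jump for the competitors. Neither outcome identifies the metal bound in the living seed.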